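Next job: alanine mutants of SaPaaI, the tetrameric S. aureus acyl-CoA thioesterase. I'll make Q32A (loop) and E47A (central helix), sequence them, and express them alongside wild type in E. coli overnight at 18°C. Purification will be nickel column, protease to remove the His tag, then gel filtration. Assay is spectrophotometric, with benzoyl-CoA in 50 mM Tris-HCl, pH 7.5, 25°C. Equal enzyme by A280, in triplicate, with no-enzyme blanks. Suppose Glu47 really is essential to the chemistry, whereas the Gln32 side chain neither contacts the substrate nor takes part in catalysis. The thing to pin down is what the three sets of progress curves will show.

The main thing that could upset the prediction is structural damage, particularly if Q32A lost activity despite having no catalytic role. That would require a substantial share of the protein to misfold or its active-site loop to shift. A single alanine in a loop is usually tolerated and preserves the backbone groups, while alanine also suits the helix at position 47. Your gel filtration will separate a tetramer of roughly 55–60 kDa from aggregates and smaller species. If both mutants elute like wild type, gross damage is unlikely, although subtle local changes remain possible. Neither substitution alters the extinction coefficient, so matching by A280 is fair.

Next, consider whether the assay window could hide the differences. As a rough illustration, 50 nM enzyme turning over 1–10 times per second consumes 3–30 µM substrate per minute, so 100 µM benzoyl-CoA lasts from a few minutes to half an hour. Removing an essential carboxylate typically slows catalysis a hundredfold to many thousandfold, leaving about 1% conversion or less over that period. Spontaneous hydrolysis at pH 7.5 is slow and covered by your blanks. Substrate exhaustion matters only if you use so much enzyme that you miss the initial slope.

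Finally, a host thioesterase could give E47A some apparent activity. To blur the comparison, it would need to contribute a sizeable fraction of the wild-type rate after both nickel purification and gel filtration, which is unlikely.

Expect wild type to show a clear, initially linear signal change that bends towards a plateau as substrate runs down. Q32A should follow it closely, with a similar initial rate and the same eventual endpoint. E47A should stay essentially flat, at or barely above the no-enzyme blank. Compare blank-subtracted slopes over roughly the first 10% of conversion.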